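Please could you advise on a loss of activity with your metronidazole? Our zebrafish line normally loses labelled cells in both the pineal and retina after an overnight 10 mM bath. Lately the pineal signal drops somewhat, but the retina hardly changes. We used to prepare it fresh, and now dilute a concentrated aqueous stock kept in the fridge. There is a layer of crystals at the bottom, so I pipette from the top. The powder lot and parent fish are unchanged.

Those crystals are almost certainly metronidazole, so the liquid you take from the top is weaker than labelled. It dissolves to only about 10 mg/mL (roughly 60 mM) in water at room temperature, and less in the fridge. A weak bath could plausibly still affect the superficial pineal while sparing the retina.

Discard that stock and go back to making it fresh:

- Dissolve 171 mg in 100 mL of embryo medium for 10 mM, including 0.1 to 0.2% DMSO if you used it before.
- Stir until no crystals remain, warming gently if needed, and bring it to 28°C before adding fish.
- Treat overnight in the dark at your usual larval age and density.

To confirm, split one clutch between fresh solution, a final dilution saved from the old stock, and vehicle. Score both tissues at washout and again 24 hours later, since fluorescent debris takes time to clear. Absorbance at 320 nm, after diluting both baths 200-fold, will show the shortfall within minutes.

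If fresh solution also fails, try a new bottle of powder and select brightly labelled larvae, as transgene expression can vary between clutches. For the convenience of a stock, keep preweighed dry portions in foil-wrapped tubes and add medium on the day.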